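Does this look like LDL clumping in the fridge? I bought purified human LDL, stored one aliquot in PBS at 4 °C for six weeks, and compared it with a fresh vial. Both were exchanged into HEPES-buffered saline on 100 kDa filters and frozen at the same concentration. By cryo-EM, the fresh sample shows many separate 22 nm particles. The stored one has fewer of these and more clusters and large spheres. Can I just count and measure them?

Best answer: A quick diagnosis of protein masking would wrongly dismiss your shift toward larger particles. Masking arises when whole plasma is retained on a 100 kDa filter, leaving enough albumin, immunoglobulin and fibrinogen to obscure LDL. You started with purified LDL in buffer, so that protein was never there. Yes, count and measure as usual.

Freeze several grids per sample, and image comparable thin ice at the same magnification, defocus and dose. Choose holes without regard to their contents, and hide the sample labels before scoring. Classify objects as single 18–25 nm particles, clusters of recognisable particles, or larger continuous spheres. Measure their diameters and compare the proportions between samples. Verify any automatic picks by hand.

A reproducible excess of clusters supports aggregation, while larger continuous spheres suggest fusion. Repeat with independent aliquots from one lot before blaming storage. Avoid treating raw counts as concentrations, since particles can stick to carbon. You need no 35 nm size exclusion step, which would deplete single LDL and distort your comparison.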